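Whatever is called inactive may retain enough activity to move a sensitive measurement. One chloride channel mutant, for instance, is used because its slow gate supposedly never shuts. Recordings of single channels nevertheless catch frequent slow closures, and mistaking them for fast ones makes the fast gate seem less often open than it is.

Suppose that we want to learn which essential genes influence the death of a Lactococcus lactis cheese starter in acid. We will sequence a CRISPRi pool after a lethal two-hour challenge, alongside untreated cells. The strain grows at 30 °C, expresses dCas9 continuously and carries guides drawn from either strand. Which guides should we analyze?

One category invites dismissal on reputation alone. Template-strand guides, however, go on repressing slightly, much as the gate goes on closing, and dosage-sensitive genes detect it. In antibiotic-treated Staphylococcus aureus, this pushes ribosomal genes toward tolerance as a class. For acid-stressed Lactococcus that direction is only a working prediction, but excluding the guides would leave it untested.

Analyze both categories, separately. Use coding-strand guides where at least two remain well counted without stress. Where they have dropped out, recover the gene through its template-strand guides, interpreted as partial loss-of-function alleles. Measure the ribosomal group's shift against non-targeting controls, and settle whether enrichment means protection by plating mild inducible knockdowns before and after acid exposure.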